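Dear student,

Tools rarely reach every cell they are meant to, and the cells they miss blur our comparisons. When several plasmids are transfected together, many cells expressing one fail to express the full set, for reasons unknown. Selecting by one marker then understates what a fully equipped cell produces.

Likewise, early after a mouse heart attack, a reporter of fibroblast activation stays dark in most activated cells, probably because it trails the protein. Activated cells crowd the negative fraction. In both cases, fluorescence defines a group that is really a mixture.

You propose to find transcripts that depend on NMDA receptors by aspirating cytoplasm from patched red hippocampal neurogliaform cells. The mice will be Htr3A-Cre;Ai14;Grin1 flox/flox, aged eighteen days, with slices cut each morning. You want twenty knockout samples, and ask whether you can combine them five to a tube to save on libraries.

Your red cells resemble the singly marked transfectants: one event is visible and another is assumed. Combining them would irreversibly mix affected and unaffected cells, shrinking expression differences until genuine targets were missed.

Under Htr3A-Cre, just a quarter or so lose all synaptic NMDA current, and half keep NMDA/AMPA ratios above 1. Unlike the heart reporter, this doesn't improve between days 6–11 and 16–21. Nor is the allele simply resistant, since Nkx2.1-Cre gives nearly complete loss. Calibrate your own cross.

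Start by budgeting eighty recordings for twenty nulls. Before aspirating, with GABA receptors blocked, measure AMPA current at −70 mV and isolated NMDA current at +50 mV, checking in a pilot that the RNA survives. Store cells singly, combine only within a functional class, and sequence escapers from the same slices as controls.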